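Molecules often get help from their surroundings, so a test that strips those away can understate what they do. One mutant of the cancer protein EWS/FLI barely switches on a reporter gene through an isolated DNA repeat, yet works well when that repeat lies within its natural stretch of DNA. Proteins bound nearby may be making up for its weakness.

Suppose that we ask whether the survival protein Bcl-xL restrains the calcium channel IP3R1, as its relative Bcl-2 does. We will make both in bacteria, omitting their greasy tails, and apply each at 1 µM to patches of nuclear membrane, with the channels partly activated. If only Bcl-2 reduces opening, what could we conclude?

Once again a molecule is being judged away from its usual support, which tends to weaken its effect. The tail fixes Bcl-xL in the membrane and, like the flanking DNA, may supply a productive setting, perhaps by positioning the protein beside the channel. Declaring that only Bcl-2 regulates IP3R1 would dismiss a real inhibitor.

We could conclude only that the fragment fails. Evidence is still sparse, but purified Bcl-xL needs its tail for this job while Bcl-2 does not, a difference that kinship would never predict. Use all 233 residues, and weigh the product by mass spectrometry, since bacteria can trim the end. Even well-folded protein may be inactive, so check that about 20 nM halves the leakage that the pore-forming protein Bax causes in artificial vesicles. Then test the channel at 0.1–1 µM.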